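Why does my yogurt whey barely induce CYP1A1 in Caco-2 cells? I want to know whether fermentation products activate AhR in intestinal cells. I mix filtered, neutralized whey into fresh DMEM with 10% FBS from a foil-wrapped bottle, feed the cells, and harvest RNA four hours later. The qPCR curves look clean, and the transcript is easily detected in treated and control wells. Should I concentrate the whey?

Accepted answer: What stands out is that your controls received fresh DMEM four hours before harvest. That feed can itself stimulate AhR, foil notwithstanding. In liver reporter cells, the effect can reach two orders of magnitude or more over saline, and FBS blunts it by a fluctuating amount. Your whey may be competing with an already induced baseline.

Before concentrating anything, wash off the medium and treat with warm calcium- and magnesium-free phosphate-buffered saline (PBS) containing whey, starting at 10% and diluting downward. Set up triplicates alongside matched vehicle and a known agonist, each with and without the AhR blocker CH-223191 at 10 µM. Keep your four-hour harvest, checking viability and attachment first. Calculate reference-normalized CYP1A1 relative to vehicle in the same fluid.

Do this in pure adult human serum too. The mRNA can respond in either, but which preparation looks strongest may switch.

Those reporter magnitudes are thinly supported and may not apply to your qPCR. Compare control wells across all three fluids on several days, and look for low, consistent expression largely unaffected by the blocker.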